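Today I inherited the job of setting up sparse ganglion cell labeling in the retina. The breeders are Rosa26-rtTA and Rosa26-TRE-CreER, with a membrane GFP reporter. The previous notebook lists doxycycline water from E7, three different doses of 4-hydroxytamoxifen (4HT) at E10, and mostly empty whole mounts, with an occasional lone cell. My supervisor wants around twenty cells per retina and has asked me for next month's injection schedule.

Tet-driven CreER can become uninducible if it sits unused through the first embryonic days, probably because its promoter is silenced. Those empty mounts therefore point to the E7 start, and stronger injections would not replace the missing enzyme. My schedule will put plugged females on doxycycline at E3, inside the E2–E4 window, at a trial concentration of 1 mg/mL through E11. Only then will I titrate 4HT at E10. Since the mechanism is inferred, I will check the timing by keeping an E7 group at one matched dose.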